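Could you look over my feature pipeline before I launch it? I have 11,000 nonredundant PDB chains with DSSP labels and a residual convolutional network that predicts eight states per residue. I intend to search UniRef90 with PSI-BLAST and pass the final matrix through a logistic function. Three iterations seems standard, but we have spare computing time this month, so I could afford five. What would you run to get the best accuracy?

I would run two iterations and give the network both profiles. Extra iterations are good at finding remote family members, but those proteins need not have helices and strands exactly where your query does. Their contribution probably blurs the signal you need. Round 3 alone may leave you a point or two behind the first two combined, with rounds 4 and 5 progressively worse. Above all, keep the first profile.

1. Search each complete sequence as follows:

   `psiblast -query chain.fa -db uniref90 -num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm -inclusion_ethresh 0.001 -max_target_seqs 5000`

   Without the last-round flag, the saved matrix is one round behind. Keep the hit allowance in the thousands, since the top few hits are often near duplicates. The E-value is simply a conventional starting point.

2. Try a handful of chains and make sure each produces two profiles. Where a search converges early, use its first profile twice.

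3. Take the 20 log-odds columns from each file and join them into 40 profile features per residue, then add the one-hot encoding. Avoid substituting the percentage columns, which can cost a couple of points. Omit the logistic function too, as it makes strong scores look alike, though expect only a slight gain from that.

4. Spend your spare computing time on validation. Other groups' experience is mixed, and your architecture may behave differently. Train on round 1, round 2 and the pair, and compare raw with logistic scores. Repeat with several seeds and bootstrap over whole chains before believing a small gap.

5. If many chains return few hits, append a third profile for a subset and see whether it helps. Otherwise it is unlikely to repay the search time.

6. Freeze your choices and score once on test chains under 25% identity to everything used in training or validation. A validation set you have consulted repeatedly can flatter you by a few points.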